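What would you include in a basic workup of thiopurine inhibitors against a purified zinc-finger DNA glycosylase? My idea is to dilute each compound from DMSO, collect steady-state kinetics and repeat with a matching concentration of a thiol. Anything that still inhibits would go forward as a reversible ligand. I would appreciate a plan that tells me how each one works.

Change your rule for advancing compounds, because an oxidant can pass it. With Fpg, the inhibitor in DMSO stocks of 2-thioxanthine is a disulfide that oxidises the zinc finger and displaces its metal. Matching 10 mM compound with thiol slows zinc loss merely 1.5- to 2-fold. Treat your series as capable of the same behaviour.

Test each compound at 0.2 mM with and without 1 mM TCEP, introduced before enzyme, and include solvent and TCEP-only wells. This largely prevents Fpg inhibition by 2-thioxanthine stocks. Inhibition that survives it is unlikely to come from a disulfide.

Then monitor zinc with the indicator PAR at 500 nm, with and without thiol, and compare rates from A(1 − exp(−kt)). Pair this with protein mass to establish finger damage, since TCEP can also protect cysteine-free enzymes. Inspect the stocks by LC-MS and retest fresh, reduced material without DMSO.

Expect compounds that act like 2-thioxanthine to show disulfide, zinc release and TCEP protection. Set those stocks aside as oxidants, and advance only compounds whose reduced form inhibits with the finger intact.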